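Dear student,

Anyone modelling animal tracks would naturally assume that speeds, suitably transformed, scatter along a bell curve. But a model held to that shape explains stray frames by inventing changes of behaviour, chopping long bouts into fragments. Allowing heavier tails and penalising switches restores them. A rigid assumption can thus pass itself off as biology.

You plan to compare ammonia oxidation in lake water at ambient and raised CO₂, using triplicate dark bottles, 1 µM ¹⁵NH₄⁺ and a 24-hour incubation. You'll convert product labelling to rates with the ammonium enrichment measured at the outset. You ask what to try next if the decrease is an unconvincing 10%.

Look first at what you are holding rigid, because the result must bend around it. Constant enrichment is your bell curve, and regenerated ammonium is what it cannot accommodate. Dilution lowers calculated rates, so quicker recycling under CO₂ would look like inhibition. Longer incubations would dilute the label further.

Nor would tighter replicates or straighter lines make 10% convincing. A decrease that size can fail an independent check, probably through unequal dilution. Unlike the modeller, you need new data. For each treatment, pair your ammonium-labelled bottles with ¹⁵NO₂⁻ bottles, giving both 1 µM ammonium and 1 µM nitrite. Follow nitrite and nitrate concentrations and labelling at four times, and claim inhibition only if unlabelled nitrite production, corrected for its oxidation, also falls.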